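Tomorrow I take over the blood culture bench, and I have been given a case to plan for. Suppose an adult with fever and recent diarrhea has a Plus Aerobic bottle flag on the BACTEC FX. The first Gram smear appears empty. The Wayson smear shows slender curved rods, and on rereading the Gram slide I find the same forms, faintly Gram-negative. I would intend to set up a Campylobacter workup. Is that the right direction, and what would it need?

An empty first smear reminds me of the bottles that stay empty on Wayson too. In adult BACTEC cultures, when those grow, about half of the isolates are yeasts, nearly all Candida albicans. If I had two blank slides, I would subculture, reincubate and refuse to exclude candidemia.

Here, though, I would have curved rods on both slides. The organism has been seen, so figures for unseen organisms no longer describe my bottle. Wayson reveals most of the Gram-negative bacteria overlooked on the initial Gram, and this case fits that. Whether better contrast or merely a second look deserves the credit makes no difference to my next move. The shape, the Gram reaction and the diarrhea all support a Campylobacter workup.

I will take it in this order.

1. I will telephone the clinician with "curved Gram-negative rods, possible Campylobacter, identification to follow," and record that Wayson showed them first.
2. I will subculture in the safety cabinet to blood and chocolate agar for microaerobic incubation at 35 to 37 °C, alongside our routine plates. I will not rely solely on 42 °C or on selective stool media, because some bloodstream species, including Campylobacter fetus, may grow poorly under those conditions.
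3. I will examine the plates daily, allow at least 72 hours and extend incubation under our procedure if growth is slow.
4. I will Gram stain the colonies, test for oxidase and identify them by MALDI-TOF. If that fails, I will refer the isolate, since related curved rods can look similar.
5. I will arrange susceptibility testing, issue the final report and make any required public health notification.

Nothing on these slides calls for a yeast comment or a third stain. I will follow the morphology and go ahead with the Campylobacter workup.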